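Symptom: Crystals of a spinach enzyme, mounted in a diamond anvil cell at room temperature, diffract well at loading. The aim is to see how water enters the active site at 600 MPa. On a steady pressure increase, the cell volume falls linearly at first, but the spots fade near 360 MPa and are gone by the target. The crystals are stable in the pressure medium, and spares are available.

Park a fresh crystal overnight, for 12–16 hours, well below the failure pressure. Start with two-thirds of it, here 240 MPa, and keep the crystal even if its spots weaken. Next morning, recheck the pressure, climb to 600 MPa, and collect once pressure and cell dimensions settle. Steady compression through a conformational transition probably leaves mixed conformers that destroy lattice order, so do not count on recovery at the target. Evidence for this remedy is narrow. If it fails, try another crystal with a longer hold or a different holding pressure.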